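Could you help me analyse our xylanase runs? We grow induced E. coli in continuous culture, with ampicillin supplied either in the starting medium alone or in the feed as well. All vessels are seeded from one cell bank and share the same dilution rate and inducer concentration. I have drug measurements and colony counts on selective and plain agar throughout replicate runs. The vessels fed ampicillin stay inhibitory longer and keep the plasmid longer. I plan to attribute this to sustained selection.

A hasty comparison of selective counts alone would confuse the number of living cells with the fraction carrying plasmid. Once you have corrected for that, your interpretation is sound.

Crediting selection becomes risky when a construct preserves ampicillin by making less β-lactamase. That change may also reduce the burden on carriers, and you would have to compare both constructs without antibiotic to separate the effects. Your vessels all came from one bank, so they share a construct. The extra drug comes from the pump, and you can use the ordinary analysis.

First, correct the counts for dilution and divide selective by plain counts for each sample. Next, plot that fraction against time since induction, treating each vessel as one replicate. Then mark the period during which measured ampicillin exceeded the plasmid-free host's minimum inhibitory concentration. Finally, report the difference between the feeding regimes at matched times, with its uncertainty.

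You can state that replenishing ampicillin improved retention by sustaining selection under these operating conditions.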